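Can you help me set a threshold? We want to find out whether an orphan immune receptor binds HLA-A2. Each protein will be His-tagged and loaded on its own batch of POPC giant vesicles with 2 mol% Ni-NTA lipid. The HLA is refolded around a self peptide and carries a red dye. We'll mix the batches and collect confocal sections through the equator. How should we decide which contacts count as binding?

Any threshold presumes that you know what happens without the partner, and your probe will be encountering itself throughout the experiment. On apposed membranes, that can be enough for adhesion, probably because many weak contacts, held in line, work collectively.

If you simply accept anything brighter than overlap, junctions between two HLA vesicles could qualify, and you'd announce a ligand for a receptor that binds nothing.

Refolded, labeled class I complexes can draw Ni-NTA vesicles together and pile up between them on their own. Plenty of proteins with the same anchor don't, so an unrelated control can't supply your baseline. Image the HLA alone and the receptor alone at the planned loading, with CD58 alone as a negative control and CD2 plus CD58 vesicles as a positive one.

For each contact, divide the background-subtracted intensity by the summed intensities of both free membranes. Overlap gives 1. Give the receptor vesicles a different color, keep HLA–HLA pairs in their own category, and claim binding only if HLA–receptor pairs reproducibly exceed 1 across at least three preparations.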